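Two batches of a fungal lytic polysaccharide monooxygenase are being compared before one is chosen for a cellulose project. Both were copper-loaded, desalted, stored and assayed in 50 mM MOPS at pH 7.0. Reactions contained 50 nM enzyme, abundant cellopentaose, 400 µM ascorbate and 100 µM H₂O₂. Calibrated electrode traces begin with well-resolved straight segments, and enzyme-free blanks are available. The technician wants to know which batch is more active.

A hasty analysis would blame a slower trace on the buffer and adjust a perfectly usable rate. Following how the signal arises shows why no adjustment belongs here.

Ascorbate first reduces the copper. The enzyme then consumes about one peroxide per cleavage, completing n cycles, typically around twenty, before needing another reduction. At turnover v per enzyme, the demand for reduction is therefore v/n, while the capacity is k_red × [ascorbate], with k_red the second-order reduction constant.

Phosphate can cut k_red about tenfold in some LPMOs, which costs product when capacity approaches demand. It can also shorten enzyme lifetime. Reactions containing it warrant separate buffer comparisons of reduction, initial rate and survival.

These batches, however, were prepared and assayed in MOPS, the reference buffer. No phosphate is present, so the ordinary calculation stands.

The early peroxide loss equals background loss plus v × [enzyme]. Rearranging, with both slopes expressed as positive consumption rates, gives:

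v = (sample slope − blank slope)/[enzyme]

Divide each corrected slope in µM/s by 0.05 µM, report the conditions, and choose the faster batch.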